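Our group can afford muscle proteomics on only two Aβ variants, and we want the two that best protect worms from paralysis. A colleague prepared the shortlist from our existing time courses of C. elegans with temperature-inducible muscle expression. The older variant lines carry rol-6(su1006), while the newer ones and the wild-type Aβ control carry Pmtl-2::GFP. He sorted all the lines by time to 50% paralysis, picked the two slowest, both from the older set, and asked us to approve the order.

Sorting by raw paralysis time is the customary way to make a shortlist, but here it ranks the markers along with the variants. Rollers paralyze later than GFP-marked worms bearing the same construct. We could spend the budget on two ordinary variants while overlooking a protective one among the newer lines.

The order should wait until he has a Roller strain expressing wild-type Aβ in the same temperature-sensitive smg-1 background. He should then rerun the candidates at least three times, each beside the wild-type Aβ reference that shares its marker. With T50 as the time to 50% paralysis, each candidate's score is T50(candidate) minus T50(its reference) from the same run. Subtracting one fixed allowance from all the old Roller values is unsafe, since the delay has been seen in few strains and may partly reflect integration site or copy number.

He should shortlist variants with consistently positive scores and confirm by immunoblot that they do not simply make less Aβ. Close calls between the two sets are best settled with lines that share one marker.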